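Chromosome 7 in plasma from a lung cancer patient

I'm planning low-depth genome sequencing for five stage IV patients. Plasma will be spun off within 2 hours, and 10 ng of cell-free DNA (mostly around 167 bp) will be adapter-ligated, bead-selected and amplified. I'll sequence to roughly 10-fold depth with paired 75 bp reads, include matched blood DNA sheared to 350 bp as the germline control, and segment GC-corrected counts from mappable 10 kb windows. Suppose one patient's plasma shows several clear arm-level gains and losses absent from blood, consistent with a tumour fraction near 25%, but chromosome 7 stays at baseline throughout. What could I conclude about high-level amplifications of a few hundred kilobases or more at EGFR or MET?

You could conclude with good confidence that neither EGFR nor MET has a high-level amplification of that size in the dominant tumour population shedding DNA into this patient's plasma.

The gains and losses elsewhere show that tumour DNA is present and detectable. At a 25% tumour fraction, ten copies per tumour cell would give roughly twice the diploid coverage, and even six copies would give about 1.5 times. Your depth provides roughly 650 fragments per 10 kb window, so a 300 kb amplicon would span 30 windows, each with counting noise of about 4%. Even allowing for residual GC and library bias, it would be obvious. The 10 ng input, roughly 3,000 haploid genomes, is ample for this depth.

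The different fragment size of the sheared blood DNA can cause modest coverage differences, but could not plausibly cancel a sustained doubling. The result does not cover a small subclone or a lesion that sheds little DNA, and it says nothing about activating EGFR mutations or MET exon 14 skipping.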